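An intermediate stage is a poor guide whenever later stages impose requirements of their own. Malaria parasites may form cysts in a mosquito's gut, but must reach its salivary glands to be transmitted. At high temperatures many infections never do, and cyst counts greatly overstate infectiousness.

Silicone fibers spun within a supporting shell must eventually stand without it. With zinc oxide in the shell they look perfect, yet can fuse into a film once cured and washed, possibly because the core sets poorly.

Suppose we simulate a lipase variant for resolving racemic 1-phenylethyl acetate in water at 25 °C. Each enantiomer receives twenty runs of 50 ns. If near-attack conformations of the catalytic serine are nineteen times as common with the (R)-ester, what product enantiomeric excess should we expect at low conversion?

Arithmetic suggests 90%, but these conformations, like cysts or supported fibers, have their real trial ahead. A bulky group adjoins the reacting ester, and may clash only as the carbonyl becomes tetrahedral. In diaryl epoxide hydrolysis, counting performs at chance, apparently through such late effects. Because two routes compete, the error can favor either.

Bulk at the reacting group therefore leaves both size and sign in doubt until counting is validated on known variants of this lipase. Failing that, compare the enantiomers' selectivity-determining transition states in DFT clusters of about 300–350 atoms, calibrated on those variants. Estimate the initial excess as tanh(ΔΔE/2RT), where ΔΔE is the unwanted route's energy minus the wanted route's, and trust its sign more than its size.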